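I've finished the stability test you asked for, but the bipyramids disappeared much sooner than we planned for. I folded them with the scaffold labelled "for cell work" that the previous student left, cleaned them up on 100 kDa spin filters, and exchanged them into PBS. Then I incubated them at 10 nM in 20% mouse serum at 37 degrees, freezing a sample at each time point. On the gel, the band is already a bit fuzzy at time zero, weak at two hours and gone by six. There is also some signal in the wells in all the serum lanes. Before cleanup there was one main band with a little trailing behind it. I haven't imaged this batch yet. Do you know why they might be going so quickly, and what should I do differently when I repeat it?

Most likely this is ordinary nuclease digestion. Mouse serum is aggressive, and unprotected wireframes often last only hours. "For cell work" may just mean low endotoxin, so check the student's notes. If it means phosphorothioate, the staples are still vulnerable, and heavy substitution can give misfolded particles that degrade readily. If it was made with a third or more alpha-thio dNTPs, image the particles beside an unmodified control, and remake it at about 20% if they fold worse.

The fuzzy starting band could also mean damage during cleanup or exchange into PBS, or digestion continuing as samples thaw. Signal in the wells is probably serum protein, with or without trapped DNA.

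Before repeating, run one gel with unpurified particles, purified particles, particles after six hours in PBS at 37 degrees, serum alone, and two-hour serum samples with and without 10 mM EDTA. Protection by EDTA points to nucleases, though it can itself destabilise magnesium-dependent designs. If the purified band is already fuzzy, image it, spin more gently (about 2,000 g) without over-concentrating, and try adding 2 mM magnesium chloride.

For the repeat, sample at 0, 15, 30, 60, 120, 240 and 360 minutes, using one serum lot. Quench with EDTA before freezing, adding it before the serum for time zero. Treating with proteinase K at 37 degrees should clear the wells and sharpen the bands.

If they still go too quickly, try an oligolysine-PEG coating, or use heat-inactivated FBS if you only need them to survive cell culture.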